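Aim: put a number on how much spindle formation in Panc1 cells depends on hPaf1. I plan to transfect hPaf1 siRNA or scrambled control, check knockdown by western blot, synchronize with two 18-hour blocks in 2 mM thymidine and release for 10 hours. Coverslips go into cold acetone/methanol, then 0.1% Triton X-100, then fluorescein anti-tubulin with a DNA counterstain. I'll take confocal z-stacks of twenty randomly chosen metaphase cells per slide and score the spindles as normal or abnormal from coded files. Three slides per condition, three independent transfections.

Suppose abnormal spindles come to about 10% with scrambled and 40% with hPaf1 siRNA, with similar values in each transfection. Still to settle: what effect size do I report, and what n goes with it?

Your counts come to 60 cells per condition per transfection, or 180 per condition overall, with about 18 abnormal spindles in controls and 72 after knockdown. Slides and cells from one transfection share its knockdown and synchronization, so the independent unit is the transfection.

I considered whether optical sectioning could make normal spindles look defective. A confocal section is roughly 1 μm thick and a spindle roughly 10 μm long, so one plane could easily miss a tilted pole. However, stacks spanning the cell at about 0.5 μm steps capture both poles. To explain your difference, missed structure would have to affect an extra 54 of 180 knockdown cells, which is implausible when you score whole stacks.

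Timing is the other consideration. S phase plus G2 takes roughly 10 to 12 hours, so your harvest should catch cells entering mitosis, though knockdown could shift that wave. Choosing metaphase cells largely matches the stage, but abnormal spindles can linger for hours while normal metaphase lasts tens of minutes. That can enrich defects in a fixed sample, while cells that never form a plate are excluded. Neither invalidates the percentage among metaphase cells, but it should not be described as the fraction of all divisions that fail.

Report an increase of 30 percentage points in abnormal metaphase spindles, from 10% to 40%, with n = 3 independent transfections and 180 cells scored per condition. The fourfold relative frequency is a useful secondary figure. Pool the three slides within each transfection, show the three paired results, and calculate the 95% interval as the mean difference plus or minus 4.30 times the standard deviation of the differences divided by √3. Counting noise alone would typically give roughly ±18 points, but use your actual values. Describe this as the effect of hPaf1 siRNA at the knockdown level your blot shows.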